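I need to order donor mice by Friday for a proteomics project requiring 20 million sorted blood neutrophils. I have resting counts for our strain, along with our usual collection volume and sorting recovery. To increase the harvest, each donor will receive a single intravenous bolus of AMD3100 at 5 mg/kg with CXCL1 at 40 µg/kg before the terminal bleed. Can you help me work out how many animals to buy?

Ordinarily you would divide the target by yield per donor, but that assumes survival, and this combined bolus can rapidly kill normal mice. Instead, inject AMD3100 first and intravenous CXCL1 20 minutes afterward, which has been tolerated. The response is roughly additive, about 10- to 14-fold, so calculate donors as 20 million ÷ (resting neutrophils per mL × 10 × mL collected × recovery fraction). Evidence of lethality is slight and inconsistent across labs. Before ordering, confirm tolerance and yield with staggered dosing in a few continuously observed mice, under agreed humane endpoints.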